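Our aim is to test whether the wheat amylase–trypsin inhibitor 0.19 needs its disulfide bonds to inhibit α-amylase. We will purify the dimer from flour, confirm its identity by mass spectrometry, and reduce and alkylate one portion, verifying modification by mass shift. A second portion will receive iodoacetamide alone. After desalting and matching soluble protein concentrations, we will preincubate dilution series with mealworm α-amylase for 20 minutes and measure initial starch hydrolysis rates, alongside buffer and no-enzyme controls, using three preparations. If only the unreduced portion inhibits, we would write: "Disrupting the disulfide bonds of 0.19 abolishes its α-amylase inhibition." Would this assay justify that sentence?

The protein starts as a folded dimer, with its identity settled by mass spectrometry. Reduction should open its disulfides and alkylation should keep them open, so reoxidation during the assay is blocked. The mass shift tells me how complete that was, and any surviving intact protein would leave residual inhibition, working against the proposed result.

Iodoacetamide could also modify methionine or histidine. The portion given iodoacetamide alone covers exposed sites, while modification of newly exposed ones would show as extra mass. It cannot mimic the caps on the cysteines, so I can't separate losing the bonds from adding those groups. But capping is how the bonds are held open here, and the sentence describes that disruption.

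Next, the opened protein could precipitate or stay on the desalting column, leaving an apparently inactive sample that simply contains less inhibitor. Matching soluble protein after desalting deals with that. Some could stick to tubes on dilution, but that loss is saturable and should matter least at the top of the series. What remains may be unfolded, monomeric, aggregated or easier to degrade. Those would all be consequences of disrupting the bonds, and the sentence doesn't claim that the bonds contact the enzyme.

In the assay itself, leftover reductant could mimic sugar in a reducing-sugar readout and conceal inhibition. However, alkylation consumes it, desalting removes it, and a constant background would appear in the no-enzyme controls without creating an initial rate. Leftover iodoacetamide harming the amylase could fake inhibition, but both portions receive it and are desalted, so an inactive reduced portion argues against that. Inhibition by the unreduced portion also shows that the enzyme is susceptible and twenty minutes is sufficient.

I would run this as planned. If only the unreduced portion inhibits across the three preparations, the sentence is justified for mealworm α-amylase over the concentrations tested.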